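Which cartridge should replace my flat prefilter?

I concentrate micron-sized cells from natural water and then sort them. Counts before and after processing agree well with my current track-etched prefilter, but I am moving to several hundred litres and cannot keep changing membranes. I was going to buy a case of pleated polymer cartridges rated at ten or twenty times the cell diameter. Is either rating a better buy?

You are changing from a sheet with holes to a layer of fibres, and ratings do not carry over between them. Fibres can snag cells much smaller than the number on the label, however the layer is folded. Even at 20 µm, you may collect only half to two thirds of your cells.

I would buy a few 35 µm pleated polypropylene cartridges first. These can perform about as well as a 5 µm membrane, although that is not established across brands and organisms.

Dilute a culture in suitable medium and send it through your entire setup at the real pumping rate. Do replicate runs with the cartridge and with your present membrane. From flow cytometer counts, work out:

Recovery = (final concentration × final volume) / (starting concentration × starting volume).

Cartridge recovery divided by membrane recovery should be close to one. If it is clearly less, try the next rating up. Before buying the case, repeat at full volume with natural water, because buildup may change what gets caught. Your sorter can remove the additional plankton.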